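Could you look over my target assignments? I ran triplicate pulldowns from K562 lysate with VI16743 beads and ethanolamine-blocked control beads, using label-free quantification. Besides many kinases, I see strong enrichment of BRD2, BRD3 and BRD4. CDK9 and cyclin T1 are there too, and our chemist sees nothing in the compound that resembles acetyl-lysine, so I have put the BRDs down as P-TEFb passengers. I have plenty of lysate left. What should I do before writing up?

Calling them passengers could remove three real targets from your table. Kinase inhibitors can occupy bromodomain pockets without a familiar acetyl-lysine mimic, and broad-spectrum beads collect CDK9 whether or not it carries BRD4. I would proceed as follows.

1. Start from the ligand's history. VI16743 is one of several chemically diverse kinase inhibitors that enrich BRD2, BRD3 and BRD4 together. That evidence is only enrichment, so it needs testing.

2. Give most weight to BRD2 and BRD3. Neither has the C-terminal motif that BRD4 uses to recruit P-TEFb, so their recovery points toward the bromodomains. Had they been present in the lysate but unenriched, your reading would have been reasonable.

3. Keep the blocked beads as your background. A kinase-inactive analogue might still bind bromodomains, and subtracting its hits could erase them.

4. Change each entry now to "putative direct binder, probably through its bromodomains; indirect capture not excluded."

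5. Run separate dose series of free VI16743, a BET inhibitor such as JQ1, and a selective CDK9 inhibitor. Free VI16743 establishes only specificity, since passengers leave with their kinases. Loss with JQ1, together with retention while CDK9 is displaced, supports direct binding. A BRD curve that follows CDK9 in the CDK9 inhibitor series supports indirect capture.

6. For affinity, apply the vehicle sample's flow-through to fresh beads to correct for depletion. Using each protein's free-ligand curve, calculate apparent Kd = EC50 × (second pulldown intensity / first pulldown intensity).

7. Locate the site by comparing wild-type BRD4 with Y97A, in the first bromodomain, and Y390A, in the second. If your validation beads bind both domains, a competitor selective for one can look tens of times weaker than it is, because the other domain keeps the protein attached.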